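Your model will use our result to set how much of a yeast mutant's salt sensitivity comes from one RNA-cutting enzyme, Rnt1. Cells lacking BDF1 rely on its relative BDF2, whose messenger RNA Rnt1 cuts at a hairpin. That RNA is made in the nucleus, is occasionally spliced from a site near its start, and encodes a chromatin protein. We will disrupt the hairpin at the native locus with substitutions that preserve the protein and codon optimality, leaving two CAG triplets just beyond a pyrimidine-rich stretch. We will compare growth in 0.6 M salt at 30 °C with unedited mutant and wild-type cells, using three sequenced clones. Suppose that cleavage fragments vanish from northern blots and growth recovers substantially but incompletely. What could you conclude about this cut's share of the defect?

Losing the fragments would suggest that the edit stops Rnt1 cutting, and three sequenced clones make a stray mutation an unlikely cause of the recovery. Preserving the protein and codon optimality also removes the obvious worries about Bdf2 function and translation. To turn recovery into a share, though, I need the edit to have removed one route of RNA loss without strengthening another.

The new sequence makes me doubt that. A pyrimidine-rich stretch followed by CAG resembles a 3′ splice site, and opening a hairpin makes such a site more accessible. In most yeast messages this would hardly matter, because there is no upstream donor. BDF2 already has a working donor near its start and meets the spliceosome in the nucleus. If a usable branch point lies shortly upstream of these triplets, the edit could divert more transcripts into splicing, deleting much of the coding region. I cannot tell whether one does, so this remains a plausible risk.

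The northern result would not exclude it, because Rnt1 fragments would vanish whether the spared RNA stayed intact or was spliced. All three clones would share the problem. Growth could then recover only partly because functional message was only partly restored, and the model would wrongly assign the remainder to other causes.

Incomplete recovery could also be entirely real, since Bdf2 does not replace every function of Bdf1, and existing splicing may consume some spared RNA. Growth alone cannot separate those explanations from a loss introduced by the edit.

I would conclude with reasonable confidence that this cut contributes substantially, but I would treat the recovered fraction as a possible underestimate and not fix it in the model yet. First compare full-length and spliced BDF2 RNA in edited and unedited mutant cells under salt, using RT-PCR from the known donor across the edit. If new junctions appear, repeat the growth comparison with a hairpin disruption that lacks those acceptors.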